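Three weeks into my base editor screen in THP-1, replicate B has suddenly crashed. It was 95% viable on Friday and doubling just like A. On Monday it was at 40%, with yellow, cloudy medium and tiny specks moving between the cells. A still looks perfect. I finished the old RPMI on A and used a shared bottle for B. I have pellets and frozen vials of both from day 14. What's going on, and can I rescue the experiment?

B almost certainly has bacterial contamination, and the shared RPMI is the likeliest source. Your day 14 vials give you a good chance of rescuing the screen.

- Bleach and discard B. Antibiotics won't undo the effect of that much death on guide representation, and bacterial products activate THP-1 cells.
- Pull the shared bottle and warn its users. Incubate an aliquot at 37°C for two to three days to check the source, replace other opened reagents used on B, and clean the hood and incubator.
- Handle A separately with fresh medium, and take a pellet and frozen backup now.
- Thaw enough B to preserve your coverage, ideally at least 500 viable cells per guide. Recover it in quarantine with 20% FBS at around 400,000 cells per mL, test for mycoplasma, then return to your screen medium.

Run B to the same number of population doublings as A, taking a pellet after recovery to check for a bottleneck against day 14. If you can, thaw A alongside it so that freezing affects both equally, while finishing the original A as planned.

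If B recovers poorly, sequence both day 14 pellets against your baseline as the replicated result, with A's endpoint as support. Strong hits will often be visible by then.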